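A setting called "haploid precise" tells the sequencing program Clair3 to discard positions where a bacterium seems to carry two versions of a DNA letter. For unknown reasons, some perfectly real mutations get that label. Out they go, and different strains can appear more closely related than they are.

Drug modellers lose things too. They often keep only those models of a receptor that hold a test molecule as it sits in a crystal. Yet a rejected model may be the best at finding active compounds, possibly because its unusual pocket suits them. The mechanisms differ, but both filters dismiss good candidates on appearance, without a second examination.

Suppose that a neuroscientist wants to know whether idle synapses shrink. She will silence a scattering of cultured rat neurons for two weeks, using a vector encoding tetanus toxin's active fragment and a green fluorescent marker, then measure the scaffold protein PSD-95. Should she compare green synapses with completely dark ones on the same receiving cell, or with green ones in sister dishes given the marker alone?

The first design also trusts appearance, and so risks misjudging any case that is affected without looking it. Her equivalent of the discarded mutation is a synapse that is silent but dark. It would enter her supposedly active group, narrow the gap, and perhaps persuade her that idleness does nothing.

Such synapses can be plentiful. The toxin is an enzyme, each molecule cutting copy after copy of the release protein VAMP2, whereas the marker must accumulate to be seen. A modeller can loosen a filter, but no brightness setting distinguishes two equally dark synapses. She should choose the sister dishes, infect both sets equally sparsely on the same day, and check that their overall activity is similar. She can then compare green with green, knowing that her controls contain no toxin.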